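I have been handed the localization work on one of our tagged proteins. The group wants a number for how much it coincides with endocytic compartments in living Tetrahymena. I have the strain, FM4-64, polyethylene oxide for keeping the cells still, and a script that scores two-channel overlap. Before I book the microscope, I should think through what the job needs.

My script will treat all bright dye as endosomal, yet immobilized cells can grow apparent multivesicular phagosomes that gather FM4-64. Polyethylene oxide and long spells under glass make that likelier, so I need frequent fresh mounts. I will leave the protein channel hidden, focus through the dye signal, and look for big bodies filled with smaller vesicles. Only cells with few or none get captured and scored. The evidence is just descriptive, so I will log slide ages and see whether my rejections and scores change with them.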